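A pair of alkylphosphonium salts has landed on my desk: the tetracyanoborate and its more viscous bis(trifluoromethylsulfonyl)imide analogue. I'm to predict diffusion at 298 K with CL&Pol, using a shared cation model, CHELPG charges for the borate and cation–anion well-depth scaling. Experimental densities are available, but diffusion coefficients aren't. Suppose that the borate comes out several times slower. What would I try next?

The runnier liquid ought to diffuse faster, so I'd examine what is unique to its model: charges on sheltered atoms, deduced from a distance. Distant data distinguish poorly between internal arrangements, and a wrong one can become costly when nearby particles adapt to it.

For me, that means boron and carbon charges whose errors are probably reinforced by induced dipoles. Polarizable CHELPG tetracyanoborate does cluster, slowing both ions by a factor of about four to seven, even where the nonpolarizable version passes inspection. The other anion's model is acceptable as it stands. I would have the liquids in the wrong order.

I'd look for increased short-range anion–anion contacts, then repeat the borate run with atomic dipole moment corrected Hirshfeld (ADCH) charges as the sole change. That means taking Multiwfn's corrected values, averaging equivalent atoms, holding the sum at −1, and adding the Drudes afresh. Scaling stays on cation–anion pairs only, or diffusion will overshoot badly. I'd accept the new model if its density matches experiment and the borate now outruns its analogue.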